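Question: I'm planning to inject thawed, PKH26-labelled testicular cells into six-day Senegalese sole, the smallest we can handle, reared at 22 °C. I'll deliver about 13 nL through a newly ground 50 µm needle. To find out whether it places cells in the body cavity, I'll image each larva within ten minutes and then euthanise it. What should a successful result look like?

Best answer: Using the youngest possible host would normally make me pause, because grafts can establish poorly before a tissue is ready for them. Sole gonads probably accept cells only briefly, and injection at the onset of metamorphosis, around day 10, gives over twice the incorporation that day 6 does.

But that difference concerns where cells end up over the following weeks. Your observation ends at ten minutes and asks only whether they were delivered. However unreceptive these gonads may be, they can't change that answer.

Go ahead with the six-day larvae. Anaesthetise them for one minute in 75 mg/L MS-222 in seawater, inject and image. If the needle works, you should see fluorescent cells inside the body cavity, around the gut, with little leakage at the puncture.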